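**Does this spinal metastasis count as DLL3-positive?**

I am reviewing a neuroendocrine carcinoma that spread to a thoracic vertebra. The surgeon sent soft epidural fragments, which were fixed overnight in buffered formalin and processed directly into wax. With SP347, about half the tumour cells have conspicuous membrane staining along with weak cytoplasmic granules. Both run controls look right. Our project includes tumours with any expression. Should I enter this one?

**Best answer:** Yes, enter it as positive. Membrane staining becomes suspect when it appears alone after prolonged formic/hydrochloric acid decalcification, because a day or two of that treatment can make negative cells stain while fading true expression. Your fragments went directly from formalin into processing, so there was no acid exposure to cause this. Granular cytoplasmic staining is the expected DLL3 pattern, and membrane staining can accompany it in routinely handled tumour. Record both components and score as usual. Neither the weak granules nor the spinal origin calls for another specimen.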